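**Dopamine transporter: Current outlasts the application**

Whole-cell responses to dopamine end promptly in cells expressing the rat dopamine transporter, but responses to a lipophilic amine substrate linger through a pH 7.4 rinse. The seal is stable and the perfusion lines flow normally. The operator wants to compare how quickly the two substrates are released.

**Likely cause:** Uncharged amine has built up inside the cell and is escaping to stimulate the transporter again. Faster rinsing leaves that internal supply in play.

**Check first:** The remedy comes from serotonin transporter work, where labs do not all agree. Verify that dopamine's current and Km tolerate pH 5.5, and that your blocker acts faster than the decay you want to measure.

**Remedy:** Make pH 5.5 the standard bath for both substrates, leaving the pipette at pH 7.2. Far less amine will enter, but even this smaller load can sustain a tail in plain buffer. Apply the lowest nearly saturating concentration, then change straight to saturating blocker, also at pH 5.5, in under 100 ms. Fit one exponential to each decay, using identically treated dopamine as the reference.

**Interpretation:** Any delay removed by blocker points to rebinding, and this can be all of it. Equal rates may simply reflect a shared slow step in the cycle. Consider slow release or a sluggish conformational change only if the amine still trails dopamine.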